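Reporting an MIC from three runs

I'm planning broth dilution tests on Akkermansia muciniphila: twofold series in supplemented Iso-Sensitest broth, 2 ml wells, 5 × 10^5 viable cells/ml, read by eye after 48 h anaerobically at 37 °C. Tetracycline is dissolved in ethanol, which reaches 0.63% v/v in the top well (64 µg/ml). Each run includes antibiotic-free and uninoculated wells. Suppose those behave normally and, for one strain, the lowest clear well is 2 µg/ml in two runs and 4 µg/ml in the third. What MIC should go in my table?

I start from what broth dilution was built for: fast-growing aerobes that give obvious turbidity overnight, while the drug stays largely intact. Akkermansia is a slower anaerobe, so I need to know that it grows visibly in this medium by the reading time. Normal antibiotic-free wells at 48 hours establish that. Tetracycline does not need oxygen for uptake, though it decays somewhat during longer incubations. That could nudge the endpoint upwards, which is a reason to state the conditions alongside the value.

Could the ethanol be helping to inhibit growth? If it is diluted along with the drug, 0.63% at 64 µg/ml becomes about 0.02% at 2 µg/ml and 0.04% at 4 µg/ml. Inhibition generally takes concentrations around the percent level, so I see no plausible contribution at the wells that decide this MIC.

That leaves readings of 2, 2 and 4, which agree within the method's normal variation of one twofold step. I would enter 2 µg/ml, the mode and median, with a footnote giving the range of 2–4 µg/ml across three runs in supplemented Iso-Sensitest broth, read after 48 hours anaerobically at 37 °C.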